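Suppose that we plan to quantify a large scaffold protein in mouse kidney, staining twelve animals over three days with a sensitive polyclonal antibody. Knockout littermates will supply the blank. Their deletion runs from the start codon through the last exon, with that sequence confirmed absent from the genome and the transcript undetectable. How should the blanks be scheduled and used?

A disabled system is serving as zero, which misleads whenever some activity survives and the measurement can pick it up. People told to stop aiming in reaching experiments probably still aim a little, inflating estimates of unconscious learning. Likewise, a frameshift at a start codon can leave up to roughly a tenth of normal protein, probably through translation from further downstream.

That route needs coding sequence, however, and these mice have none. Their signal is background, so use them in the ordinary way. Put knockout sections in each day's batch, spread the experimental groups evenly across days, keep the imaging settings fixed, and subtract each batch's knockout mean from its samples.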